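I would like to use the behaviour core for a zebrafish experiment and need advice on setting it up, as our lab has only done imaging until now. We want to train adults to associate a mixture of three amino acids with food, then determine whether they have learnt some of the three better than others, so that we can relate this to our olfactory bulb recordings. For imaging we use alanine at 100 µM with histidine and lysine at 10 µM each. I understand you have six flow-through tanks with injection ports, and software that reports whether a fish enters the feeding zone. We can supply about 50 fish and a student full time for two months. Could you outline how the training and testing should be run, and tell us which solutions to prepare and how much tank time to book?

I would train on your imaging mixture, then test each component at several dilutions. At full strength, fish may enter the zone for all three, hiding differences in learning. Record video too, so you can score time in the zone and latency as well as entry.

Prepare separate 10 mM stocks of L-alanine, L-histidine and L-lysine fresh daily in system water, matching its pH. Aim for 100, 10 and 10 µM at the fish, using a dye run to measure dilution and washout. For tests, start with each at 0.1, 1 and 10 µM, plus alanine at 100 µM. The matched concentrations stop alanine winning simply because its test dose is higher.

Acclimatise fish singly for two or three days, and feed only during training. Give about six mixture trials daily for five days, delivering a little food in the zone 30 seconds after odour arrival. Intersperse as many unrewarded water injections, leaving at least 15 minutes between injections, or longer if washout requires. Compare the 30 seconds before food with the 30 seconds before odour.

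Test over three days, giving each fish the ten component stimuli, the mixture, water and an untrained amino acid, all unrewarded and in counterbalanced order. Intersperse rewarded mixture trials to limit extinction. Amino acids are naturally attractive, so measure learning against controls given the same odour and food at unrelated times.

Use six fish to pilot the training and find dilutions giving roughly half-maximal responses, then run 18 paired and 18 unpaired, keeping the rest as spares. If everything still gives a maximal response, dilute further or shorten training. Morning and afternoon shifts let you run 12 fish per fortnight, balanced by treatment, with individual housing between sessions and 30 minutes to settle after transfer. Book all six tanks for full days for eight weeks, covering a two-week pilot and three cohorts. Finally, image the test concentrations too, so the two datasets are directly comparable.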